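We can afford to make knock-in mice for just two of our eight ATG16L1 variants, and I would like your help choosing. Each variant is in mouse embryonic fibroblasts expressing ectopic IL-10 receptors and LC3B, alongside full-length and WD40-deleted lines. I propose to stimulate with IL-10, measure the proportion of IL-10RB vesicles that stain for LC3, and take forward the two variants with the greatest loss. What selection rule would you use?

Base the choice on cells given bafilomycin A1 before IL-10. Otherwise even full-length cells show barely any overlap, and your shortlist could reflect noise. The drug raises overlap to a substantial level, with WD40-deleted cells remaining lower.

For all ten lines, try 75–100 nM for one to two hours, keeping it present during 30 minutes with 50 ng/ml IL-10. Once your conditions resolve the controls, compute (variant − deletion)/(full-length − deletion). Record these scores as overlap under bafilomycin, and take forward the two that are reproducibly lowest.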